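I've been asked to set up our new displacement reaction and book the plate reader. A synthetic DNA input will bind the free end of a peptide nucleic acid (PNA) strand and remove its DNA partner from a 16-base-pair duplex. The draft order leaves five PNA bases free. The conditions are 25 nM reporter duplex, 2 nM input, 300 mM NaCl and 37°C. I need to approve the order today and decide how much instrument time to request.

I should order ten free bases and book two hours. PNA's tight binding makes five sound sufficient, but the input also has to break PNA–DNA pairs. Unlike all-DNA displacement, this reaction keeps speeding up past six bases, and ten only brings k towards 10⁵ M⁻¹s⁻¹.

With reporter concentration R at 25 nM, my time to 90% signal, 2.3/(kR), is 15 minutes optimistically and about 50 minutes at 3 × 10⁴ M⁻¹s⁻¹. My sequence may behave differently, so I'll read every 30 seconds and check the plateau against a separately annealed endpoint.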